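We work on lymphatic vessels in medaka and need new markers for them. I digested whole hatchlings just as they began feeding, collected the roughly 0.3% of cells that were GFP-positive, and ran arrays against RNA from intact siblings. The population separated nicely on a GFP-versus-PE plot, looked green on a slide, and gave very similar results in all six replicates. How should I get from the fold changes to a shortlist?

Check which organ makes each top gene before shortlisting it. Hatchlings have a working pancreas, whose cells may fluoresce enough to pass both your gate and your slide check in every replicate. Even a few can put their abundant, pancreas-only transcripts above real markers, whose weaker signals are flattened by background. If digestive enzymes lead, set them aside and flag genes that vary with them. Then locate known lymphatic-restricted genes and search down to their ranks, however low. Accept candidates only after in situ hybridization shows them in the lymphatics of intact hatchlings.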